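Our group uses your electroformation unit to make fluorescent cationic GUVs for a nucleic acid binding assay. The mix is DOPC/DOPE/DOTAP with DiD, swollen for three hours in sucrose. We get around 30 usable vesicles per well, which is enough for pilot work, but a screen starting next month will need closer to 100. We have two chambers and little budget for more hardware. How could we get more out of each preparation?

I would start with the lipid film and vesicle handling, since a chamber usually grows far more GUVs than reach the wells. Threefold is a realistic target without new hardware.

- Spread a thin, even film over the whole usable area of both slides, starting near 10 µL of 1 mg/mL lipid per 2 to 3 cm², and dry it under vacuum for an hour. Compare half and double that load.
- Finish with 20 to 30 minutes at 2 to 5 Hz to help detachment, then harvest slowly with a wide-bore tip.
- Dilute into glucose-containing buffer of matched osmolarity and allow 20 to 30 minutes for settling. Smaller wells concentrate the vesicles further.
- Passivate the wells, preferably with PLL-PEG, because cationic vesicles burst on bare glass. BSA can bind them and disturb your assay.

Inspect the chamber before harvesting. Plenty of vesicles there means you should concentrate on transfer, while lipid patches on the well bottom indicate rupture. If growth is poor, check that DiD is only about 0.1 to 0.2 mol%, and replace some DOPE with DOPC, keeping DOTAP constant and rechecking binding. If you must keep a mostly DOPE/DOTAP mix with several mol% DiD, compare one chamber near 3 °C with one at room temperature, since cold may stop the dye from promoting connections between bilayers.

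For more volume, PVA-assisted swelling on coverslips is cheap and runs in parallel, though you should validate binding with it too. Pool each day's preparations to even out the wells, and image more fields if you aren't already covering the whole bottom.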